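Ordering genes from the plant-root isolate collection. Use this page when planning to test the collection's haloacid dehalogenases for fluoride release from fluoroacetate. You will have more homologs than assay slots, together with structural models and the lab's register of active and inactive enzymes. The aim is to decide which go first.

1. Keep candidates regardless of clade or substrate-free simulated pocket size, because neither sorts defluorinators from other homologs.
2. Train a classifier on the register's complete sequences, since positions outside the active site, including the C-terminus, matter in at least one pair.
3. Test it against nearest-homolog ranking with whole clusters left out, so close relatives cannot inflate its score.
4. If it does better, try its picks first. If only the baseline predicts well, follow that. If neither does, or labels are sparse, order a diverse spread.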